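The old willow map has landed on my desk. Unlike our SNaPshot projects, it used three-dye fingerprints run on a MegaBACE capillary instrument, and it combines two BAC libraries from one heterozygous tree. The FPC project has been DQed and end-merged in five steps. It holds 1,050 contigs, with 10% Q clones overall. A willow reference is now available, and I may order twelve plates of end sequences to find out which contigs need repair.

Different dyes and a different sequencer leave the DQer doing the same thing, which is retrying at stricter cutoffs. A false join with strong band sharing can form in the first build and emerge with its Q clones intact. Reviewing merges would miss it, and it would probably withstand 1e-60.

So I will order contigs by Q clones over total clones and fill most plates from those above about 20%, ignoring tiny ones with one Q. Marker conflicts, some late merges and random low-Q contigs get the other wells.

The anchors will decide. I need clones from along each contig whose repeat-masked ends align uniquely, in consistent orientation, within about two mean insert lengths. At least two clones on each of two chromosomes establish a chimera, and distant clusters on one chromosome also need attention. A lone stray just gets removed. Confirmed chimeras get a stricter rebuild, then manual splitting if necessary, until each piece maps to one region.

This ranking has a mixed record elsewhere, so I will compare my high-Q and random confirmation rates before trusting the threshold.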